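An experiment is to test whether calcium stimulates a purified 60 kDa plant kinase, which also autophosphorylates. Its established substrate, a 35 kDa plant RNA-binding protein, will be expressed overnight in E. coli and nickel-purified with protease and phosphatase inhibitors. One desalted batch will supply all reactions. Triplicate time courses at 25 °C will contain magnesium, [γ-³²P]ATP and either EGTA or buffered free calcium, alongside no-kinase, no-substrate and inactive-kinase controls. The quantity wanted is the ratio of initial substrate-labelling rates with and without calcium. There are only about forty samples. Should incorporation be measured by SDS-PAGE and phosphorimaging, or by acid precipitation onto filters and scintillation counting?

Acid precipitation removes free ATP, but it collects every labelled protein together, so a filter would count the 60 kDa kinase along with the 35 kDa substrate. Calcium may well change autophosphorylation, and early in the time course that could be a sizeable share of the signal. Subtracting the no-substrate control works only if the kinase labels itself equally with and without substrate, which you cannot assume when the two compete for its active site.

The purification brings passengers too. An RNA-binding protein from E. coli may carry bacterial RNA, which also precipitates in acid and would add counts if a contaminating enzyme labelled it. The no-kinase and inactive-kinase controls would expose that activity. Bound RNA might affect how good a substrate the protein is, but one batch supplies both conditions, so the ratio remains a fair comparison for that preparation.

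Phosphatase inhibitors such as fluoride or pyrophosphate could tie up calcium and magnesium, and leached nickel could inhibit the kinase in a way that EGTA relieves. Desalting should remove most of these small species, along with imidazole, and buffering the free calcium protects against residual binding. EGTA also binds magnesium, but weakly enough that a normal millimolar excess is little affected.

On the gel side, SDS sample buffer stops the reaction and separates the substrate from its partners, while serine, threonine and tyrosine phosphates survive ordinary electrophoresis. Calcium or phosphorylation may shift a band slightly, but hardly enough to close a 25 kDa gap. A labelled kinase fragment near 35 kDa would appear in the no-substrate lanes. Phosphorimaging has ample linear range, and because you want a ratio of slopes, the easier absolute calibration of scintillation counting buys you little.

Filters would save time with hundreds of samples, but forty need only three or four gels. Use SDS-PAGE and phosphorimaging, and take the rates from the early linear rise of the 35 kDa band. Run each replicate's calcium and EGTA series on the same gel so that differences in drying and exposure cancel in the ratio.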